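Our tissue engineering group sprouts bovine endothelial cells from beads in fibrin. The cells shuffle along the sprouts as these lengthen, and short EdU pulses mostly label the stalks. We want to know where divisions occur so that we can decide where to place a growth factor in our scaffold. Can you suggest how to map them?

An EdU image forms as cells copy DNA, hours before they divide. If they advance during G2, stalk labeling can end in tip divisions.

Count S (EdU), M (phospho-histone H3) and G2 (cytoplasmic cyclin B1 without phospho-histone H3) at each rank. Skip two-color FUCCI, which merges S and G2. A G2/S ratio rising tipward suggests drift, while the mitotic fraction maps division.

The evidence comes from tumor strands and is mixed, so film your sprouts and count divisions per cell-hour by position before designing the scaffold.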